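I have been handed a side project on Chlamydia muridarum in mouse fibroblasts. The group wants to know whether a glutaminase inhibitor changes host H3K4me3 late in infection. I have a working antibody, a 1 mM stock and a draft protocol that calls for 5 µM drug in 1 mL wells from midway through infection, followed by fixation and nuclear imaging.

I first need to decide how the drug goes in. With C. trachomatis in HeLa cells, a medium change at 24 hours is enough to blunt later hypermethylation. I don't know whether that holds for this species and host. If it does, refreshing everything would give me a fair solvent control and a shrunken phenotype, with no way to notice.

So I need wells that I leave alone and wells that get only new medium, alongside drug and solvent, all with mock-infected partners.

I'll dose into the old medium. Volume × target / (stock − target) gives 1,000 × 5 / 995, or about 5 µL. I'll blend that with 100 µL from the same well, put it back and rock, treating solvent wells identically.

After excluding inclusions from the DAPI mask, I'll record nuclear intensities and the fraction over twice the corresponding mock mean. The undisturbed wells will tell me whether infection raises the mark at all, and whether feeding or solvent dosing erodes it. Only then will I compare drug with solvent, checking inclusion fluorescence in case the drug merely slows growth.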